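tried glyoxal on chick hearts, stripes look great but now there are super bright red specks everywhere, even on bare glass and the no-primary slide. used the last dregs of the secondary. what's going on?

Those are almost certainly aggregates of secondary antibody, which collect at the bottom of the tube. Specks on the no-primary slide rule out the primary, and specks on bare glass rule out the tissue, so keep the glyoxal.

For the next run:

- Use a fresh vial or aliquot. Spin it at 10,000 g or more for 10 minutes at 4 °C and pipette from the top.
- Dilute just before use, typically 1:500, in fresh blocking buffer passed through a 0.22 µm filter. If dregs are all you have, dilute first, spin, and leave the bottom behind.
- Keep the sections wet throughout, then wash three times for 10 minutes in PBS with 0.1% Tween.

If the specks persist, the next suspects are particles in the block or mounting medium. Take three blank slides and give one mountant alone, one block then mountant, and one diluted secondary then mountant. The simplest combination that shows specks tells you what to replace.

Your current slides may still be usable. If the mountant is aqueous, soak off the coverslips in PBS and wash longer, though aggregates often stay stuck. They also tend to sit on the surface, so confocal planes inside the section may be clean. Restain anything intended for intensity measurements or puncta counts.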